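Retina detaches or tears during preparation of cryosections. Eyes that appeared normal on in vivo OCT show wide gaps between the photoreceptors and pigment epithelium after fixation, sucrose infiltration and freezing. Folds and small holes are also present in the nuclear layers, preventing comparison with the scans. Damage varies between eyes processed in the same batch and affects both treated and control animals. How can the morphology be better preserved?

With normal OCT and affected controls, this is processing artifact. The likeliest cause is distortion of an underfixed eye during dissection, followed by osmotic shrinkage and slow freezing. Assuming mouse eyes, I would do the following.

1. Enucleate immediately, lifting from behind with curved forceps and cutting the nerve without pulling or squeezing. Mark the superior pole for matching to OCT.
2. Fix in fresh 4% paraformaldehyde in PBS for 10 to 15 minutes, then cut a corneal window and continue for 1 to 2 hours at room temperature. Larger eyes need longer. Keep timing identical between eyes.
3. Remove the cornea and lens under buffer after fixation. Lift the lens gently, because vitreous traction pulls the retina off.
4. Infiltrate with 10% and 20% sucrose until the cup sinks in each, then 30% overnight at 4°C. Gradual steps limit shrinkage.
5. Soak in equal parts 30% sucrose and embedding compound for an hour, then embed in pure compound, filling the cup without bubbles.
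6. Freeze in isopentane cooled with dry ice, since slow freezing produces ice crystal holes. Store sealed at −80°C.
7. Equilibrate the block to about −20°C for 30 minutes. Cut at 12 to 14 µm with a fresh blade and anti-roll plate, collect on charged slides, and dry for an hour before gentle washing.

To locate the damage, inspect a few spare eyes after fixation, lens removal and sucrose, then examine the block face. A gap already in the block arose before cutting. An intact face with torn or folded sections implicates sectioning, so try another blade position or rotate the block.

If detachment persists, try perfusion fixation or leave the lens in. When morphology matters most, Davidson's fixative for about 24 hours followed by paraffin preserves attachment well, although antibodies need revalidating. Compare with OCT at matched distances from the optic nerve head, and expect histological layers to measure differently because of shrinkage.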